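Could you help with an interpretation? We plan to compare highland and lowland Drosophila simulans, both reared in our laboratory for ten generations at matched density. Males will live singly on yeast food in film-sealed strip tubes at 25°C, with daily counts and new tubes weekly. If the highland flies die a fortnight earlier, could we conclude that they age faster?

Reviewers will ask about carry-over from the wild, but ten generations of matched rearing deals with that.

My concern is that populations with different histories meet only one set of conditions. The one less suited to it will underperform, and the order may not hold elsewhere. In medaka eggs, for example, a plasmid that looks unremarkable in the cytoplasm easily beats its rival when both are injected into yolk.

For you, the condition is a week sealed in with moist food. If highland flies tolerate that less well, you would read accidents as ageing. In sealed microplates, certain melanogaster strains die early on weekly changes, probably from condensation. Changing every 2–3 days helps them, while larger wells don't and may harm old flies. Your species and tubes could differ, so check before concluding anything.

Run both populations with weekly and 2–3 day changes, alongside vials, for the whole lifespan. Let the food surface dry before sealing, and record droplets and stuck bodies. If the gap shrinks with frequent changes, distrust it as evidence of ageing, and use the shorter interval for both.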